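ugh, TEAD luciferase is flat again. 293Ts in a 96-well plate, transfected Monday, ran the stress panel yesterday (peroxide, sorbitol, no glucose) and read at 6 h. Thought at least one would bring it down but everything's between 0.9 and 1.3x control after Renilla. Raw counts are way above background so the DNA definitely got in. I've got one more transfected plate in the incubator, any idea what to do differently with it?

My best bet is that 6 h is too early. Standard firefly luciferase has a half-life of a few hours, so enzyme made since Monday can mask a drop in transcription. I'd use the last plate for a longer treatment with a positive control.

1. Check confluence first. If the wells are packed, YAP may already be mostly off, leaving little to suppress. In that case, replate at about 30 to 40% and let them attach before treating.

2. Look at yesterday's firefly and Renilla separately. If both fell, normalization may have hidden the response, or the cells were sick. Check that neither saturated the reader.

3. Treat today and read at 16 to 24 h, at least in triplicate. Try 0.2 and 0.3 M sorbitol, 100 and 250 µM peroxide in pyruvate-free medium, and glucose-free medium with dialyzed serum. Pyruvate destroys peroxide, and ordinary serum adds glucose back. Match the control media and pipette gently, since 293Ts lift easily.

4. Include overnight serum starvation as your positive control, plus 10 to 25 mM 2-deoxyglucose if you have it. Give untreated wells the same medium change schedule, because fresh serum activates YAP.

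5. Inspect the wells before lysis, and distrust ratios wherever cells have detached or Renilla has collapsed.

If starvation lowers the signal and the stresses don't, the reporter works and those conditions may simply not inhibit TEAD. Sorbitol and peroxide can push YAP either way depending on dose and timing, so glucose withdrawal is your likeliest hit. Around 0.1 M, sorbitol can activate YAP by lowering its inhibitory phosphorylation. That may not hold in every setup or overnight, so if you try a gentler dose, check it alongside the higher ones.

If everything stays flat, suspect the baseline, since high counts don't prove the signal depends on TEAD. Next time, seed sparser, use less reporter, treat 24 h after transfection and include YAP and LATS2 cotransfections to establish the range. For early responses, use CTGF and CYR61 qPCR at 2 to 4 h.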